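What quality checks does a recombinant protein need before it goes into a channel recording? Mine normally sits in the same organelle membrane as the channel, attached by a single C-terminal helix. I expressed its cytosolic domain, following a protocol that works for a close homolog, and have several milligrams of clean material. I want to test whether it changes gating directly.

The usual first move is a folding or melting measurement, but an anchorless protein can pass both and be inactive at relevant concentrations. Your homolog is no guarantee either. Current, admittedly narrow, evidence indicates that purified Bcl-xL needs its tail to inhibit IP3R1 whereas Bcl-2 can do without. Start with the entire protein, and exclude clipping during production by intact mass or isoelectric focusing. Titrate it in an independent membrane assay, such as inhibition of Bax pore formation for Bcl-xL. Then record both constructs, relying on your fragment only if it matches.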